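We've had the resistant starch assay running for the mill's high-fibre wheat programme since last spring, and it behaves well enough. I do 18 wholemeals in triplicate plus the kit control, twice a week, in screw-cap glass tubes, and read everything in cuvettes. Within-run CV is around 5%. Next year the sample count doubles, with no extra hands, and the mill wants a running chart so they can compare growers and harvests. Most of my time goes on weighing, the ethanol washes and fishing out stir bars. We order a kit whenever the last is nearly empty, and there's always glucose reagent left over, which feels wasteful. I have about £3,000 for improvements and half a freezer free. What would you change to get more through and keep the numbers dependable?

First, stop ordering kit by kit. A new pancreatic α-amylase lot can shift wheat wholemeal results twofold while the kit control holds steady, which would look like a grower or harvest effect. Order a season's kits with one α-amylase lot and record it with every result.

I'd switch to duplicates and run 36 wholemeals twice a week. At a 5% CV, the error of the mean only rises from 2.9% to 3.5%, and you double throughput with 72 sample tubes instead of 54. Repeat pairs differing by more than about 15%. If the bath won't hold that many, do three runs of 24.

Spend the money on bottle-top dispensers, a multichannel or repeating pipette, spare tubes and enough stir bars for two runs. Leave the bars in until washing up, clarifying an aliquot of the final digest in a microfuge. Weigh 95 to 105 mg and capture the exact mass electronically. If you can borrow a plate reader, that will speed up reading too. Check the new routine against the old on about 20 samples.

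For the chart, variation between runs matters most. Freeze a few years' supply of two well-mixed wholemeals, one ordinary and one high in resistant starch, in airtight single-run portions. Include both every run, set warning and action limits at two and three standard deviations after 20 runs, and report on a dry basis. Spread each grower's samples across runs, and freeze a few grams of each.

How often lots differ is uncertain, so overlap them for three runs on several wholemeals. Apply a correction only if all shift by the same factor. Otherwise, reassay retained samples together before comparing them, as you should for results from past kits.

Finally, freeze freshly made glucose reagent in dark, run-sized portions, thawing each once, and ask about buying the digestion enzymes separately.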